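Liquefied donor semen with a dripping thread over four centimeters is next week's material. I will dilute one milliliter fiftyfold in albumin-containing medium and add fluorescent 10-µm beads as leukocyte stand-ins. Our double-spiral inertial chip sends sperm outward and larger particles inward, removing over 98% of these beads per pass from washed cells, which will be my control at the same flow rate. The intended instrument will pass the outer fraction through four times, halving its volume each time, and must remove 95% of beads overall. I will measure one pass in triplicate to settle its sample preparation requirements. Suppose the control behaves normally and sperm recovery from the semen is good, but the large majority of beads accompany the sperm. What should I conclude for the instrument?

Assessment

A thread over four centimeters indicates strongly viscoelastic semen. Fiftyfold dilution brings viscosity close to that of medium, but retains the macromolecules and any gel fragments. Weak elasticity can shift focusing positions in a spiral, and strands can carry beads with them. Washed cells lack this material, so a normal control would largely dismiss a faulty chip or flow setting and implicate the seminal matrix.

At the outlet, an even volume split would send about half of any unfocused beads outward. A large majority therefore suggests that they are being steered or carried there. Good sperm recovery offers no reassurance about purity, since both particles could simply share one stream.

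The outer fraction then returns to the pump. Removing 95% overall requires average retention of no more than about 47% per pass, whereas a constant 80% would leave 41% after four. Halving the volume does not wash the sample, because dissolved material stays at the same concentration. On those terms, the instrument would fail.

However, that calculation assumes the fluid returns unchanged. Pumping through narrow channels stretches and shears it, which can break up mucous networks, just as passage through a needle thins viscous semen. Larger fragments may also leave through the inner outlet. The first pass could therefore condition the sample for the others. If it retained 90% of beads and the next three each retained 30%, only 2.4% would remain. Even one pass at control performance would meet the target. Triplicates of a first pass cannot distinguish this recovery from persistent interference.

The result would very likely mean that seminal material disrupts the first pass, but it would not establish that the instrument fails or needs extra sample preparation. Recovery on later passes is plausible, though far from certain, so extrapolating risks imposing an unnecessary wash or dilution. Before fixing the requirement, run the same outer fraction through all four passes with the intended pump, counting beads and sperm after each.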